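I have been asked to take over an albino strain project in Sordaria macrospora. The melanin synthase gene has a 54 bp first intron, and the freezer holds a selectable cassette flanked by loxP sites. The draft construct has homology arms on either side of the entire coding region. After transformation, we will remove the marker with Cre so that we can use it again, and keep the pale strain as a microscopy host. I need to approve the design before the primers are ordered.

A short intron and loxP together make me pause. When a gene has to work again after excision, the leftover site can weaken it from inside a small intron, even with intact splice signals. In that case I would insert about 7 bp before the start codon, where the cassette can still silence the gene and the scar may do little harm. Evidence for that preference is thin and labs report mixed results, so I would check the restored strains against wild type.

But these arms remove the whole coding region, intron included. The deletion is permanent, and Cre only frees the marker for reuse. There will be no transcript of this gene to splice and no colour to restore, so the ordinary replacement design is right.

I will order the primers as drafted, confirm that the loxP sites are direct repeats, and purify a correctly targeted transformant. After Cre treatment, I will verify marker loss by PCR and drug sensitivity. The finished strain should stay albino.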